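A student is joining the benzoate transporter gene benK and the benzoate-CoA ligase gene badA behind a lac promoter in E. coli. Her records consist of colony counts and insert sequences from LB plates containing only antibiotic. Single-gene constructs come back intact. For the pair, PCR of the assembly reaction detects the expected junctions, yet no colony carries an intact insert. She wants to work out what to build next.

A correct colony requires both correct assembly and many generations of growth. Her junction PCR suggests that joining works, so consider what happens after transformation.

The lac promoter leaks, giving some transporter and ligase. Yeast extract contributes traces of benzoate derivatives. Thioester therefore probably forms at a small rate, f, although she added neither inducer nor substrate.

Let T be the concentration of trapped CoA, r its rate of release, and μ the growth rate. Then dT/dt = f − r − μT. E. coli cannot metabolize benzoyl-CoA, so r is near zero, and a steady state would require T = f/μ. Because the total CoA pool is small, even a modest f could claim most of it. Growth would then slow, weakening dilution further.

Mutations that disable uptake or activation reduce f. Picking more colonies therefore mostly finds more broken inserts.

The useful alternative is to raise r until it matches f. Since f is only a trace flux, a slow enzyme may be enough, and this benefit can outweigh the cost of a larger assembly. The procedure follows from that balance.

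1. Identify every construct, intermediates included, that permits formation without release, counting the medium as substrate.
2. Choose a consumer whose cosubstrates the host makes, preferably the next pathway step. Biphenyl synthase releases CoA directly, while a thiolase with a dehydrogenase yields more labile thioesters.
3. Place it on the same plasmid before or as benK meets badA, so that release is available from the start.
4. Establish that survivors have not simply lost f. Assay thioester formation, and compare growth against a BenK-free control across benzoate concentrations, with and without IPTG, looking for transporter-dependent inhibition.

These rates are unmeasured, and the evidence is qualitative and confined to benzoate. The model suggests better recovery of the original pair on defined medium, which she can test alongside LB.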